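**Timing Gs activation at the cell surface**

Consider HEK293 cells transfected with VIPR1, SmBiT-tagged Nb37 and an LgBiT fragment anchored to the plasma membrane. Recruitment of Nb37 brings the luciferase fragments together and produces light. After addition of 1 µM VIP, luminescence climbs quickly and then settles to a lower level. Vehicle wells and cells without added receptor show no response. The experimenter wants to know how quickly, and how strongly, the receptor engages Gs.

This trace overstates Gs activity. VIPR1 also activates Gq/11 at the plasma membrane, and Nb37, despite its reputation as a Gs sensor, reports a Gq/11-dependent signal too. That contribution is fast and brief, so it particularly distorts the onset. Because it requires both receptor and agonist, neither negative control reveals it.

To isolate Gs, suspend the cells in assay buffer with 5 µM coelenterazine-h and divide them. **Treat one half with the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes at 37°C, and leave it present throughout the read.** Give the other half matched DMSO (0.1%). Record a 5-minute baseline at 30-second intervals, add VIP or vehicle to wells from each half, and record for 30 minutes.

Divide each well's luminescence, L, by its mean baseline, L₀. For each pretreatment, calculate:

ΔLum = mean(L/L₀, VIP) − mean(L/L₀, vehicle)

Take the speed and size of Gs engagement from the inhibited curve. The DMSO curve minus the inhibited curve estimates the Gq/11 contribution, although crosstalk between pathways could make this subtraction inexact.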